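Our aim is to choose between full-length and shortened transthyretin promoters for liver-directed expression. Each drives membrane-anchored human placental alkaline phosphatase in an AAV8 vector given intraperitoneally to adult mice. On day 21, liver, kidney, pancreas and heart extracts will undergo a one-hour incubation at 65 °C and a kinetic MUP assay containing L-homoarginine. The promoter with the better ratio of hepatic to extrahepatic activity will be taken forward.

Kidney will enter the ratio only after passing two checks. Its activity must exceed that of kidneys from several concurrently assayed, saline-injected mice, and reserved tissue must show reporter staining or transcript. Only the excess over saline will then be counted. These checks are needed because endogenous kidney activity can remain high after heating and inhibition, inflating the denominator and making both promoters appear unselective. Otherwise, a high renal value will be labeled probable background and omitted with an explanation. Omission will not be presented as proof of silence, since background can mask weak expression.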